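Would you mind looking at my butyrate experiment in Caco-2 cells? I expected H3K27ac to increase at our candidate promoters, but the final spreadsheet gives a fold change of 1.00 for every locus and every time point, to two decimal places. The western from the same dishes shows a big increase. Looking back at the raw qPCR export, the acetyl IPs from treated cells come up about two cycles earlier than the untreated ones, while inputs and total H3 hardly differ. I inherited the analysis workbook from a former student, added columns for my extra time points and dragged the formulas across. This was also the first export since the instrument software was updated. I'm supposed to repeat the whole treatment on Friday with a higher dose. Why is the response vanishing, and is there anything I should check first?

The response is almost certainly vanishing in the workbook. Two cycles earlier with unchanged input and H3 means roughly a fourfold increase, which agrees with your western. Real measurements never give 1.00 everywhere, so the calculation is probably comparing each value with itself.

Save a copy, then check these in order:

1. The control reference may have moved when you dragged the formulas. Click a fold-change cell and use Trace Precedents to see whether treated and control lead to the same cell. Point the control at the untreated value and anchor it with dollar signs, using the correct control for each locus.
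2. The new export may have different columns or sample names. A lookup could then return the same Ct for everything, or an IFERROR could replace failures with zero, giving a fold change of exactly 1. Compare old and new exports, check that Cts are stored as numbers, and use exact-match lookups.
3. The normalization may cancel itself, for example if the acetyl IP is also being read as the H3 or input value. The giveaway is a delta Ct column full of zeros.

The quickest test is to lower one treated acetyl IP's imported Ct values by one cycle. Its fold change should double. If it doesn't, confirm that calculation is set to automatic, then follow the intermediate columns to where the change disappears.

Also calculate one locus by hand. Subtract the H3 Ct from the acetyl Ct for each condition, subtract the treated difference from the untreated difference, and raise 2 to that power. You should get about 4. If the workbook is too tangled, rebuild it with one row per sample and locus, keeping that result as your check.

Don't raise the dose, as this one appears to work and more butyrate risks toxicity. Use Friday for a biological replicate, including a negative control region to see whether the gain is promoter-specific or widespread.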